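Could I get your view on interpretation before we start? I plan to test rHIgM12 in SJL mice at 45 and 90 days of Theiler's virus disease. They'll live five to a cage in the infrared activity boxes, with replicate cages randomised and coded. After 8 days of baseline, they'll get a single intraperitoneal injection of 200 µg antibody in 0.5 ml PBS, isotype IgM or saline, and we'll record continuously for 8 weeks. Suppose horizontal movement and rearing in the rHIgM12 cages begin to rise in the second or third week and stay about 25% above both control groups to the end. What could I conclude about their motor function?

Infrared activity monitoring was developed mainly for single, healthy rodents. It assumes that beam breaks track the amount of movement, and its use as a motor measure further assumes that physical ability limits how much the animals move.

Five mice sharing a box strain the first assumption, because they can block the same beam and one active animal can contribute disproportionately. However, occlusion tends to compress differences, and every arm has the same housing. To create a sustained 25% gap, fighting or unequal animal losses would have to recur selectively across randomised rHIgM12 cages. That is unlikely, and cage records would reveal it. The counts remain valid with the cage as the unit.

The second assumption is reasonable in SJL mice with Theiler's disease, where progressive spinal cord damage impairs walking and the hindlimb support needed for rearing. Still, an antibody that irritated the mice could make them restless without improving function. Such irritation should be strongest within hours or days of injection and then fade, since IgM is largely cleared over days. It would instead have to appear after a week or more and persist through week eight. A delayed reaction to foreign protein fits the onset better, but should also be transient and largely shared by a human isotype control. Abdominal discomfort also usually suppresses movement, especially rearing. Restlessness is therefore a poor explanation.

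The supposed result would support the conclusion that a single dose of rHIgM12 produces a delayed, lasting improvement in spontaneous motor function, about 25% relative to controls, at whichever disease stage shows it. A rise above the cages' own baseline would indicate improvement beyond merely slowed decline. Specific claims about strength or coordination would need grip or gait measurements, and claims about remyelination or axon preservation would need tissue evidence.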